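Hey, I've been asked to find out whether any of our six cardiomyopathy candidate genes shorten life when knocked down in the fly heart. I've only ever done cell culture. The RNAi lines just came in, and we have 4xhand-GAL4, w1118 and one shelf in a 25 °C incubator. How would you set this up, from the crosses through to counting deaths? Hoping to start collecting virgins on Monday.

Cross 4xhand-GAL4 virgins to males from each RNAi line and compare the offspring's survival with controls. Allow about four months.

Expand the driver now, as you need about 150 virgins. From Monday, clear the vials each morning and collect females within eight hours. Hold them for three or four days and discard any vial with larvae. Set up three vials per cross, each with six virgins and three males, transferring the parents every two or three days.

Include driver crossed to w1118, and w1118 virgins crossed to each RNAi line. Also order your library's matched control, such as mCherry RNAi for TRiP lines, because background alone shifts lifespan.

Offspring emerge from day ten. Collect daily over 48 hours, counting age from eclosion and selecting against any balancers (ask a fly colleague to show you the markers). Missing knockdown adults suggest developmental lethality.

Check the wings too. This driver is also active in the wing hearts, and knockdown can leave blistered or torn wings that probably trap flies in food, exaggerating the lifespan loss. If a line shows damage, snip both wings near the hinge from all its flies and their controls on eclosion day, including normal-looking ones.

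Let the flies mate for two days, then sort under brief CO2 into five vials of 20 per genotype. Using one sex keeps this to about 70 vials, and males are easier.

Keep them on a 12-hour light cycle at about 60% humidity, with coded labels and rotated positions. Flip without anesthesia every Monday, Wednesday and Friday, counting deaths, noting stuck flies and censoring escapees.

Compare Kaplan-Meier curves by log-rank test, correcting for six genes. Hits should die earlier than both controls. Confirm them with a second hairpin and tinCΔ4-GAL4, which spares the wings and the nephrocytes, where Hand also drives.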